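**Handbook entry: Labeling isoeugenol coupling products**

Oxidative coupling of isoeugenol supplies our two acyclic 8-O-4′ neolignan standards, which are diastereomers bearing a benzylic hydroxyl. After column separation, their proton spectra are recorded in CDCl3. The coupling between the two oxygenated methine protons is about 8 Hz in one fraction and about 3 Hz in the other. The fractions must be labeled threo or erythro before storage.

1. Check the compound class and solvent, because this coupling stops distinguishing the isomers when acyclic 8-O-4′ stilbene dimers are measured in DMSO-d6. These samples are ordinary neolignans in chloroform, for which the usual rule was established.
2. Apply that rule directly, since the values fall in its well-separated ranges of 7–9 Hz for threo and 3–4 Hz for erythro. Label the 8 Hz fraction threo and the 3 Hz fraction erythro.
3. Write the solvent beside each coupling so that others can follow the assignment. No further spectra are needed.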